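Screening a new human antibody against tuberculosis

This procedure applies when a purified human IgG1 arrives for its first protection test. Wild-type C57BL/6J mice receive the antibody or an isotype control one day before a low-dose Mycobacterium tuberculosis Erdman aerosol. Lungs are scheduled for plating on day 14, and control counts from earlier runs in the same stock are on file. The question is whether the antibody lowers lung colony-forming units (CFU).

1. Confirm the genotype on the cage cards. Timing needs rethinking when mouse Fcγ receptors have been replaced with human ones, because those animals can carry low lung burdens at two weeks without treatment and catch up by four. They call for a harvest near day 21 and another dose on day 10. The mice here are wild type, and giving them a human antibody does not change their receptors.

2. Keep the planned dose and the day 14 harvest. Two weeks is a workable endpoint in this strain, so there is no reason to extend the experiment.

3. Calculate group size from the filed counts, since they reflect this stock's variability. Allow about 16 × (SD/difference)² mice per group for 80% power, with both terms in log10 CFU. For example, an SD of 0.3 and a target reduction of 0.4 require nine.

4. Use lungs as the primary outcome, because spleens may yield no colonies this early.

5. Compare log10 CFU between groups as usual, checking that controls lie well above the detection limit so that a reduction is measurable.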